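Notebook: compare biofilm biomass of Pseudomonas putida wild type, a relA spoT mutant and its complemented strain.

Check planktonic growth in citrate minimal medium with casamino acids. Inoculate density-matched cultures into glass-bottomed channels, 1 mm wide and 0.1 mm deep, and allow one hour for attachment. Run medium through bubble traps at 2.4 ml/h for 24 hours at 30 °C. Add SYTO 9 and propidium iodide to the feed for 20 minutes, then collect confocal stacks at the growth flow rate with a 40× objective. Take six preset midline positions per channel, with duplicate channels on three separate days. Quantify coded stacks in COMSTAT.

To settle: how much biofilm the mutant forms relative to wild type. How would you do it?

What could make these strains look different without their having built different amounts of biofilm? A relA spoT mutant lacks ppGpp and can struggle without supplied amino acids. Casamino acids address that, the planktonic check will reveal a remaining growth defect, and complementation ties any difference to the deleted functions.

A subtler risk is dispersal during measurement. P. putida biofilms can break up quickly when flow stops or carbon runs out, and that response involves the stringent response. A buffer rinse or static stain could therefore strip the wild type while sparing the mutant, creating an apparent excess of mutant biofilm. Here, though, we add the dyes to the feed and image at the growth flow rate, so nutrients keep arriving. The attachment hour comes before there is an established biofilm to lose.

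We should also check the flow itself. At 2.4 ml/h through a cross-section of 0.1 square millimetres, mean velocity is roughly 7 mm per second. Wall shear rate is roughly 400 per second, giving a stress of about 0.3 pascals. That is appreciable but reasonable for attached Pseudomonas, and retention under the same imposed flow is part of what we are comparing. Rapid medium replacement also limits nutrient depletion along the channel. Traps reduce bubble scouring, and preset midline positions avoid the slower flow beside the walls.

Optically, a depth of 0.1 mm is within reach of a typical 40× objective, and the stacks would reveal growth reaching the ceiling. Propidium iodide can stain extracellular DNA and displace SYTO 9, but we are measuring total stained biomass with both dyes available, without making a viability claim.

I would go ahead as planned, reporting COMSTAT biovolume per area relative to wild type. I am fairly confident that the risk of a handling artefact is low for this 24-hour comparison under flow.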